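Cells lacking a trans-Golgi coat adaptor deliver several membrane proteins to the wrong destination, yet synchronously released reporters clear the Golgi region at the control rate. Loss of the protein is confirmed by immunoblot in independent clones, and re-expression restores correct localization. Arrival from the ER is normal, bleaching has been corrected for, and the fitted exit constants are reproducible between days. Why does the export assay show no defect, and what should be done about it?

Most likely the cargo leaves just as quickly in other carriers, often to the plasma membrane. Without an adaptor such as AP-1, microtubule-dependent tubules can drain the Golgi of apparently unsorted cargo, so normal clearance can hide failed sorting.

First check that the reporter actually depends on the adaptor. A generic cargo may not, so use one of the mislocalized proteins with its cytosolic tail unobstructed. A large synchronized wave can also saturate sorting and send most cargo down the default route even in controls, so compare the dimmest cells with the brightest.

Next compare control and knockout with and without 10 µM nocodazole, applied from four hours before release onward. Mask all the scattered stacks and confirm that controls still export. A larger knockout delay in nocodazole suggests this bypass, which not every adaptor or cell type may show, but doesn't measure the adaptor's share of normal traffic. With microtubules intact, look for excess tubules shared by normally separated cargoes.

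Then measure delivery. Sample at 0, 15, 30, 60 and 120 minutes after release in control, knockout and rescued cells, scoring surface delivery and overlap with the expected compartment. Include a sorting-signal mutant, which should mimic the knockout. A fluorescent antibody against a luminal tag, present throughout the chase, will catch brief surface visits that endpoint staining misses.

Wrong delivery on the first pass supports a Golgi sorting defect. If first delivery is normal and mislocalization develops later, test endosomal recycling or retrieval by antibody uptake and chase, since adaptors such as AP-1 also act there. If neither differs, use acute degradation or knocksideways to bypass adaptation in the clones. Report the unchanged rate as showing only that bulk exit speed is preserved.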